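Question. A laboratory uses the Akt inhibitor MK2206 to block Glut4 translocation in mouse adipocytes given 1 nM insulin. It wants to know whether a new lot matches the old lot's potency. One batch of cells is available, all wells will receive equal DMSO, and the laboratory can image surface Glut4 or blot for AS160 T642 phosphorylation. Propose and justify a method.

Model answer. Solvent effects cannot separate the lots, because DMSO is equal throughout.

A blot reads an intermediate step, and such signals can outlast the function that they are taken to represent. Here, for unknown reasons, translocation can stop while substantial phosphorylation remains, so dosing to a blank band can overshoot. Findings vary among laboratories, and anyone choosing a blocking dose should check translocation itself and its rescue by resistant Akt2-W80A.

This question, however, compares two lots of one compound. Any gap between phosphorylation and translocation applies equally to both, and cannot make a weak lot look strong.

Blotting is therefore suitable. Serum-starve for two hours, apply vehicle or half-log dilutions of each lot for 60 minutes, and add insulin for 30. Normalize phospho-T642 to total AS160, and compare half-maximal concentrations across replicate curves.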